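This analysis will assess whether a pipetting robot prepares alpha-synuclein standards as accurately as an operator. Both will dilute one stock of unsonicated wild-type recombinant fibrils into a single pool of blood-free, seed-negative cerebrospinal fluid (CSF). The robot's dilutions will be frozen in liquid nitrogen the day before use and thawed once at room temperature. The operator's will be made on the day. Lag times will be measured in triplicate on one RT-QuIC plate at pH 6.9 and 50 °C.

We will read the robot's dilutions directly against the operator's curve. Freezing shortens lags in this assay when the fibrils are diluted in water, especially at low concentrations. Here they are in CSF, where lags show no obvious movement through five freeze–thaw cycles. Using one pool also gives both series the same CSF background.

We will fit lag against log concentration for the manual series and interpolate each robotic dilution. Accuracy will be reported as estimated divided by intended concentration, with replicate spread and no adjustment for freezing.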